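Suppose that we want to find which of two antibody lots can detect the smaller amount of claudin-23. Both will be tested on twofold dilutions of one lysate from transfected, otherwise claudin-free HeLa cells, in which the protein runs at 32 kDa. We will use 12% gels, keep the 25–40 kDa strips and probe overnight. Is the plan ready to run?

Variable transfection is the usual worry, but a single lysate supplies every lane.

Keeping only a strip imposes a fixed test for admission, which is hazardous when some true positives differ from the standard. In clone tracking, a strict sequence-match cutoff can similarly erase an abundant clone, possibly because its DNA differs from the reference. Such a strip would lose native claudin-23 from colonic T84 cells, which runs near 130 kDa, probably as an oligomer.

That failure requires a sample that migrates differently from the standard. Here the standard is the only sample, and its position is known, so the plan is ready. Cut the strips as intended, use matching antibody concentrations and exposures, and choose the lot that shows the 32 kDa band furthest down the dilution series.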